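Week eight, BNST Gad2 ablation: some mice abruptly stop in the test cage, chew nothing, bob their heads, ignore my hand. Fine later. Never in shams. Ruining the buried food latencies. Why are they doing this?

These look like focal seizures. Arrest, empty chewing and head bobbing match Racine stages 1 to 2. Ablating BNST inhibitory neurons can cause epilepsy by week eight, probably by disinhibiting the basolateral amygdala, and new cages seem to provoke attacks. Stereotypy is less likely, since your hand would usually interrupt it.

Pause testing and show your vet a video today, as these can progress to fatal convulsions. Record home cages and confirm with video EEG covering the transfer and test cage. Check histology for spread, though on-target ablation can be enough. Next time, reduce volume or titer if it spread, and consider reversible inhibition, still with EEG.

Flag affected trials, including postictal periods, and report them separately, since those latencies don't measure olfaction. If cleared to resume, require a seizure-free day, keep EEG running during trials, and ask about skipping the fast, which can alter seizure susceptibility. Odor habituation and dishabituation avoids fasting altogether, and a visible food control helps identify motivational or motor problems.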